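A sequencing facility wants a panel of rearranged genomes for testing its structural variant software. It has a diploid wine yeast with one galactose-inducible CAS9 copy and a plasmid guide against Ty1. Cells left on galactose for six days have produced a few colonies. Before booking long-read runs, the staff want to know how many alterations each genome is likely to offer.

Start from what a cell must do to become a colony. While it cuts Ty1, let it gain alterations at rate r, die at rate d and lose CAS9 at rate e. Cutting greatly increases loss of heterozygosity (LOH) and aneuploidy, and either can remove a single-copy gene, so e probably far exceeds the spontaneous rate.

In this simplified model, cutting lasts 1/(d + e) on average. Survivors of long induction therefore carry about r/(d + e) alterations besides the escape event. The six days drop out, so multiplying r by plate time overshoots. Predicting zero also fails, because these cells were cut before escaping.

In practice, budget for the yield of a two-to-four-hour pulse: about three alterations per clone, excluding aneuploidy, with half structural and half LOH. Genotype CAS9, keep the negative clones, and list the selected event that removed it separately. Make further clones by pulsing and then plating on glucose, which spares most cells.

The evidence covers one diploid background, and the timing of loss is inferred. Remove the guide plasmid and sequence a few wine yeast clones before booking everything.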